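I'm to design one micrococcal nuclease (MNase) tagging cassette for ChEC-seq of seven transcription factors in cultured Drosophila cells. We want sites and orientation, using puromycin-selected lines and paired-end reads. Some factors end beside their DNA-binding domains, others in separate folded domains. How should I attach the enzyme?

I'll see binding only if a further reaction follows, and indirect signals drop whatever can't complete the follow-up. Small RNA surveys miss infected plants that way, possibly because the host makes too few viral fragments.

My follow-up is cleavage, so a poorly placed nuclease could make me report a bound factor as absent. In budding yeast, going from about 33 linker residues to eight can erase cutting, probably when the terminus is far from DNA, with no assured gain in sharpness or orientation. I can only suspect that in flies.

I'll start with about 33 residues, including 3×FLAG, and check each fusion for enrichment at known sites. For directionality, I'll favour the terminus nearest DNA. I'll call sites and orientation about 30 seconds after calcium, and test late, poor-motif peaks independently.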